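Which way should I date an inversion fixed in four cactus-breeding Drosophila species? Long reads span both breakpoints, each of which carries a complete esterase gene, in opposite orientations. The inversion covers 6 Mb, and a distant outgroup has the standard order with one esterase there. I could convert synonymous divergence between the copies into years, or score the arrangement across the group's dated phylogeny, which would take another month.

**Best answer:** Misassembly is the usual fear with duplicated sequence, but your spanning reads deal with that.

My concern is that the quicker method times one event and assigns the date to another. That works when both happened together. If the event that started the clock came first, all the waiting time between them gets added to your answer.

Here the clock starts when the esterase duplicates, so you could make the inversion millions of years too old. Repair of staggered breaks does create copies at the moment of inversion. But an inversion that breaks between older tandem genes also leaves an oppositely oriented copy at each end, and two complete genes should make you suspect this. Your outgroup may simply have split off before the duplication, and such breaks are too common to dismiss by parsimony.

Spend the month. The inversion falls between the carriers' common ancestor and their split from the nearest noncarriers, barring ancestral polymorphism. Report that interval, and treat the esterase date as an approximate maximum. Adopt it as the inversion's age only if it fits the interval and the breakpoints show signs of staggered breaks, such as shared intergenic DNA and truncated genes.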